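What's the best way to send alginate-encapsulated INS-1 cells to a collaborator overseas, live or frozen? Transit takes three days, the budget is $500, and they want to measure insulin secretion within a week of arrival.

Send them live at controlled room temperature. Encapsulated INS-1 cells should tolerate three days, whereas freezing can crack capsules and delay recovery, and a nitrogen dry shipper will probably exceed $500.

1. Arrange import paperwork and a courier quote first, declaring any bovine serum, since customs delays are the main risk.
2. Feed the day before dispatch. Put about 1 mL of beads in each 50 mL tube and fill almost completely with complete RPMI containing 10 to 25 mM HEPES and the usual 50 µM 2-mercaptoethanol.
3. Pack duplicate tubes in leakproof secondary packaging with absorbent, inside an insulated box with 22 °C phase change packs and a temperature logger. Ship on Monday.
4. On arrival, have your collaborator transfer the beads to fresh medium at 37 °C, check viability and allow 48 to 72 hours of recovery.
5. Assay at 2.8 and 16.7 mM glucose after one to two hours in low glucose, keeping calcium in the buffer to protect the alginate.

Rehearse by leaving a packed box on your bench for four days, then comparing secretion after recovery with that of incubator controls. If that fails, or customs delays are likely, send frozen unencapsulated cells on about 10 kg of dry ice. They would need to arrive two to three weeks earlier for expansion and encapsulation there.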